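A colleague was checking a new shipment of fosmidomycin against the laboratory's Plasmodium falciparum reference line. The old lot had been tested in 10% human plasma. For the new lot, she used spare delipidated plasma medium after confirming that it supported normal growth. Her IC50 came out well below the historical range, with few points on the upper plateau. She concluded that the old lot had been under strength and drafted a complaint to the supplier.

The complaint should wait, because identical lots could give this result. Parasites salvage external prenols to sustain protein prenylation when fosmidomycin cuts off their own supply. Plasma protects them even at 10%, and removing its lipids typically brings the IC50 down about threefold. Her growth check could not detect the difference because untreated parasites do not need salvage.

The essential repair is to test both lots side by side in the same medium. She can also establish the medium's contribution as follows.

1. Prepare whole and delipidated portions from each of several donors, keeping them paired.
2. Remove extraction solvent by dialysis. Add 30 µM palmitate, 30 µM oleate and 6 µM cholesterol to the delipidated medium, remembering that none substitutes for prenols.
3. Place the middle of that medium's series at one third of the historical IC50. Use twofold steps out to sixteenfold in both directions, widening if either plateau is missing.
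4. Run everything together. For each lot and donor, divide the whole-plasma IC50 by the delipidated IC50, then summarize on a log scale.
5. Include 5 µM geranylgeraniol as a rescue control, with enough extra drug to capture an IC50 more than ten times higher.
6. Add a prenol kinase knockout if one is available, extending its doses well downward. Expect no rescue and little medium effect. Equal shifts in both lines would point elsewhere, perhaps to residual solvent.

If the lots agree within each medium, the complaint has no basis. She should not simply multiply her result by three, since that estimate rests on few donors and one parasite background, and geranylgeraniol is only the likely protective lipid.

Future lot checks should specify the supplement and its batch. Lipid-rich albumin contains geranylgeraniol, and delipidated cultures may get prenols from red cells or incomplete extraction, so neither is a salvage-free standard.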